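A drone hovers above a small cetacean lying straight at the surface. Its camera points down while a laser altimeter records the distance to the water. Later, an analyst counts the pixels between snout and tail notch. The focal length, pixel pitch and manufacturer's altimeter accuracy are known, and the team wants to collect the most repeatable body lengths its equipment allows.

Similar triangles give length L = npH/f, for pixel count n, pixel pitch p, height H and focal length f, with lengths in metres.

A height error s therefore contributes relative error s/H, while a marking error of k pixels contributes kpH/(fL). Adding independent variances, including height-independent variation c, gives the squared relative standard deviation:

CV² = (s/H)² + (kpH/(fL))² + c².

Descending shrinks the second term but inflates the first. Setting the derivative to zero locates the minimum at H = √(Lfs/(kp)).

The crucial input is s. Tilt and erroneous readings over water can turn a rated 0.1 m into an effective 0.3–0.4 m, nearly doubling the best height. For dolphin-sized animals and a 25 mm lens on Micro Four Thirds, expect 40–50 m to be two to three times as precise as 16 m, with comparable bias.

That ratio has narrow support, and the benefit is less clear for arching animals. Obtain k by repeated marking, fit s and c using known targets on separate hovers at several heights, and verify the optimum within permitted, tested limits.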